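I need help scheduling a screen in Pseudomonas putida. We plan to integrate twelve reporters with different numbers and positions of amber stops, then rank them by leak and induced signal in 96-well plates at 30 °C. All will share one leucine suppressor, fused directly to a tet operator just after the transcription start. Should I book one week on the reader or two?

Your whole schedule rests on an RNA that will be made with a piece of its switch attached. If a molecule works only after precise maturation, an artificial extension may disable it, because the host's ability to handle natural precursors needn't extend to engineered ones.

For you, that means trusting RNase P to remove tet operator RNA. Such trust fails in E. coli with a lactate-responsive promoter, where the transcribed operator eliminates leucine suppressor activity. The reason is unresolved, so I can't say whether your cassette will follow. If it does, all twelve strains will sit near background, and you will be ranking noise.

Book a short pilot first, using a single-stop reporter. Build a second cassette with a hammerhead ribozyme after the operator, cutting immediately before the tRNA's first nucleotide. Pair its 5′ arm with the tRNA's opening bases and leave no scar at the junction. This rescues the E. coli construct, while a native leader remains untested. Compare both cassettes with and without inducer, including a constitutive suppressor as a positive control, and reserve time for the full screen once one gives induced signal clearly above background.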